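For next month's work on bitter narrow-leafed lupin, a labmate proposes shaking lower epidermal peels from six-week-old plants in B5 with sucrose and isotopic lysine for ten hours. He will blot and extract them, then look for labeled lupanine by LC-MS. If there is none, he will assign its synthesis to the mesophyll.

That conclusion would not follow. Such peels lose almost all their alkaloids within six hours in this medium, an unexplained effect known from one bitter cultivar, so even productive epidermis could test negative.

Labeling before dissection works for lupanine, though it is not demonstrably the better assay. He should deliver 5 mM labeled lysine in water through the petioles of whole leaves, peel at intervals over 24 hours, and freeze both fractions instantly for LC-MS. Since import could also put label there, he should name the source only after confirming it with biosynthetic gene expression and mass spectrometry imaging.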